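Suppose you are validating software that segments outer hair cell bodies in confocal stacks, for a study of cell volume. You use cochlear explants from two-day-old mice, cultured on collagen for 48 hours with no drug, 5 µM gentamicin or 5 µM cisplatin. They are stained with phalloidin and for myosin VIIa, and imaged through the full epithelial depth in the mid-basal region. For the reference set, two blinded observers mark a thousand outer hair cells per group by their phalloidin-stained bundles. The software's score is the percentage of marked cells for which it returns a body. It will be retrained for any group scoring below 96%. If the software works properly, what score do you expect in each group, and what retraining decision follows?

Look first at what the score compares. The observers mark bundles, while the software finds bodies. A perfect program will approach 100% only if nearly every marked bundle still has a body beneath it.

In untreated explants that should hold. Neonatal outer hair cells are closely packed, but separating them is the software's job, and imaging the full depth removes the worry of truncated bodies. Blinding and a thousand cells per group make bias and sampling noise minor concerns, although neither can correct a reference that marks the wrong thing.

Gentamicin may kill many mid-basal outer hair cells, but cell loss alone does not lower this score. The drug enters mainly hair cells, leaving supporting cells able to remove the casualties and seal the surface. A cell that loses both bundle and body is never marked, so the counted cells should be mostly intact survivors.

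Cisplatin needs more thought, because it can injure supporting cells as well. A bundle and its cuticular plate are stable, cross-linked actin structures, held in the surface by junctions. If the body below shrinks and fragments while the neighbours fail to clear and close the site, that apical remnant can remain and stain with phalloidin. The observers would mark it, and correct software would return no body. Retraining on such cases would teach it to invent bodies or accept debris, corrupting your volume measurements.

I therefore expect close to 100% in the untreated group, at least 96% with gentamicin, and a lower score with cisplatin, probably below 96%, even with properly working software. I would not retrain on that shortfall. Instead, have the observers inspect the myosin VIIa channel beneath the marked bundles, blind to the software's output, and rescore against cells that really have a body, retraining only if that score fails. I am confident about the controls, fairly confident about gentamicin and only moderately sure about cisplatin, where the persistence of bundles is a reasoned expectation and its extent cannot be calculated beforehand.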